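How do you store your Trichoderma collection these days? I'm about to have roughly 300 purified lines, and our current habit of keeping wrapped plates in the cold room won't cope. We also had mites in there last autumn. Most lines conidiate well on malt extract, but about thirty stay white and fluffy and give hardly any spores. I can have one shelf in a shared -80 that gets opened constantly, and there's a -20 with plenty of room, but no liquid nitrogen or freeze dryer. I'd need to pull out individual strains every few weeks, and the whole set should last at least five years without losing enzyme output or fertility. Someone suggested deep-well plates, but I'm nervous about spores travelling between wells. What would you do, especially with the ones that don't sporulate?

I'd keep individual screw-cap cryovials at -80 °C, with an untouched master set and a working set. Each fills four 81-place boxes. Skip deep-well plates, which risk cross-contamination and warm every strain whenever you need one.

- For sporulating lines, harvest conidia from fresh, roughly week-old plates into 20% glycerol and freeze dense 1 ml aliquots. Scrape a little from the frozen working vial on dry ice when needed.
- For the white lines, freeze five or so young mycelial plugs per vial in 10 to 15% glycerol, cooling at about 1 °C per minute in a freezing container. Make several single-use vials each. PDA and light may coax out spores, but don't keep subculturing to select for them.
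- For backup, dry conidia on sterile silica gel or filter paper and store with desiccant at -20 °C. Keep plugs of the white lines in sterile water at room temperature, checking yearly. Glycerol stocks keep poorly at -20 °C.

Put the masters at the back, or ideally in another lab's freezer. Inspect source plates for mites and repurify any suspect line first, since mites carry spores between cultures.

Before discarding plates, revive every white line and a sample of the rest. Always start experiments from frozen stock, because serial transfer is the main threat to enzyme output and fertility.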